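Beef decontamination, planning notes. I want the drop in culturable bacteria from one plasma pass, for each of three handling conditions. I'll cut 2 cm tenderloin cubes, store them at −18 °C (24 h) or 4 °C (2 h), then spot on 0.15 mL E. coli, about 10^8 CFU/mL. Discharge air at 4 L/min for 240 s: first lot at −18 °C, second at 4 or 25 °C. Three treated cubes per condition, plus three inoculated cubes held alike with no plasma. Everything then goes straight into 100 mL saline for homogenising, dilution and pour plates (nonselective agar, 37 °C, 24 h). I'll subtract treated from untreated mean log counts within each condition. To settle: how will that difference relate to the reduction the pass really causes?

Freezing could lower counts without plasma, but you inoculate after storage, so the added E. coli experience only the cold surface, the treatment period and thawing. Their matched controls share those losses, which cancel in the subtraction. The longer freeze affects native flora, normally a tiny fraction of your 1.5 × 10^7 CFU inoculum on fresh tenderloin. If cold changes susceptibility to plasma, that belongs to the effect you want.

Saline contains no neutraliser, so plasma-derived acid, nitrite and peroxide could conceivably keep killing during homogenisation. However, the droplet is immediately diluted roughly 700-fold, and about 8 g of beef supplies buffering, catalase and protein that consume the oxidants. Continued killing should be negligible.

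Molten agar can also finish off injured cells, exaggerating the reduction. With nonselective agar tempered to about 45 °C, exposure is mild and brief. My rough estimate is a few tenths of a log at most, which matters only for very small effects.

Your difference should therefore be a fair estimate of the pass's reduction in culturable bacteria within each condition. It covers the whole pass, including any contribution from the airflow, and the plan can stand.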